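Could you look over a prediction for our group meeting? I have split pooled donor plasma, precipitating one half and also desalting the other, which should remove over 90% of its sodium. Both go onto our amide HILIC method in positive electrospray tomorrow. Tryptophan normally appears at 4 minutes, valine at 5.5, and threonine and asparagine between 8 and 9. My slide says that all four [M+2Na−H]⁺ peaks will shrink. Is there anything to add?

First extract m/z 226.95, the sodium formate cluster, from a precipitated-only run, and place each amino acid relative to it. If threonine and asparagine follow that band, predict larger adduct areas. Sodium suppresses ionization as well as supplying adducts, and relieving the suppression probably outweighs the reduced supply. Predict a decrease only for early, less polar tryptophan, and allow valine to stay level. The evidence for this pattern is thin, so test it tomorrow by comparing absolute adduct areas between your halves, keeping the protonated ions in a separate comparison.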